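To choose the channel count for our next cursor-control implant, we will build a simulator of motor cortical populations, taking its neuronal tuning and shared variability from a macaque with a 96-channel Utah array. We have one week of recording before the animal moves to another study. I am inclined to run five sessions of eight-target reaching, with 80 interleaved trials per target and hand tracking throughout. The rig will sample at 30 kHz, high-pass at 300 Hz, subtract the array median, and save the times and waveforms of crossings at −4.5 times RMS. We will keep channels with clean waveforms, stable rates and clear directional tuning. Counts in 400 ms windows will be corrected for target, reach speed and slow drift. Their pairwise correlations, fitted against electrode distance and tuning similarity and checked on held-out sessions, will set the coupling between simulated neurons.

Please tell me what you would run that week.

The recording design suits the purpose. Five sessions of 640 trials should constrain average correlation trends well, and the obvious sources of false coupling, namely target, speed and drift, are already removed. With only one week, it matters whether the saved data would let us correct a false correlation discovered later. Is there a source that would need more than snippets? Background voltage shared among neighbouring electrodes is one, because an array median cannot remove a local signal. It could trigger simultaneous crossings even on channels dominated by clean, tuned spikes. The resulting correlation could fall with distance and recur daily, passing your validation while making the simulated neurons too redundant. Its size here is unknown, and removing it before detection requires the voltage you plan to discard.

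Timing offers a test, since shared electrical events should coincide much more tightly than most shared firing. On day one, count crossings that fall within half a millisecond of each other and look for a widespread excess over what the rates predict.

I would record all five sessions with continuous voltage saved, whiten across channels using spike-free covariance, and threshold afterwards. Use those correlations for the simulator once excess coincidences have largely disappeared.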